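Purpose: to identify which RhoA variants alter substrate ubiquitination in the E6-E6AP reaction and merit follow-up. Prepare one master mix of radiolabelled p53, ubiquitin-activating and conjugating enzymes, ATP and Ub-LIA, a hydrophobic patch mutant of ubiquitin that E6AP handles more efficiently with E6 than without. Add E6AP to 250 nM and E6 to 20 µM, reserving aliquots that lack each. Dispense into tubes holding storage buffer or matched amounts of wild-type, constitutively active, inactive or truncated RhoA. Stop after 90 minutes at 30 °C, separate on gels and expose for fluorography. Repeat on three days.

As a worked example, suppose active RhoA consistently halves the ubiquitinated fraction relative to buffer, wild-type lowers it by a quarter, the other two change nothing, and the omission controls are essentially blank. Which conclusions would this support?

Let's follow a p53 molecule through the procedure. Once E6AP and E6 enter the master mix, it can be ubiquitinated before it ever meets RhoA. Could that head start produce our pattern? It gives every tube a shared background that RhoA cannot prevent, which would shrink the apparent inhibition. Dispensing should also take only a few minutes against a 90-minute incubation, far too little for tube order plausibly to explain a twofold difference. We can add ATP last in future, but the observed effect stands.

Next, our p53 receives Ub-LIA, whose transfer depends heavily on E6. Could the mutant manufacture an effect? Every tube contains the same ubiquitin, and two RhoA variants behave like buffer, so the difference still depends on which RhoA is present. The mutant may make inhibition easier to see, and we should not assume the same magnitude with normal ubiquitin. That limits extrapolation without undermining a screen for follow-up candidates.

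Now we follow RhoA through its 90 minutes at 30 °C. With no GTP supplied, wild-type protein will tend towards the GDP-bound state, while a hydrolysis-defective active mutant should retain bound GTP much longer. The inactive and truncated proteins may also be less stable. These differences could contribute to the ranking, so we cannot yet attribute it solely to nucleotide state, but they do not erase the inhibition by the other two.

We can conclude that RhoA reduces E6- and E6AP-dependent p53 ubiquitination in this assay, with the active variant strongest, wild-type intermediate, and no detectable effect from the inactive or truncated forms. Active RhoA merits first follow-up, alongside wild-type. The pattern suggests a preference for the active conformation, but does not identify whether RhoA acts on E6, E6AP or another component, or competes as a substrate. We would next run titrations and early time points with normal ubiquitin, comparing GDP-loaded and GTPγS-loaded RhoA.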